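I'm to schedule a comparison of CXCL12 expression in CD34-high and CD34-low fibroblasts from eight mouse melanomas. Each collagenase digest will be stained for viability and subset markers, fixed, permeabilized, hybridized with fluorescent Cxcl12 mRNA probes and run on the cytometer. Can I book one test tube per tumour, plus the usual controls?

Variation between staining days is the obvious worry, but both subsets share a tube, so every comparison is paired.

What makes me pause is that I'll read one fluorescence value per cell and treat it as internal. Such totals can include whatever clings to the outside. With a CXCL12 antibody, fibroblasts that capture the chemokine look like producers, and most of the CD34-low signal in this tumour is on the surface.

For that to happen, though, the reagent has to recognise the captured material. Mine pairs with RNA, and a coat of secreted protein gives it nothing to bind. A surface-only tube would therefore add nothing. I'll book one test tube per tumour, with the normal positive and negative probe controls, compare subsets within each mouse, and report transcript expression.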